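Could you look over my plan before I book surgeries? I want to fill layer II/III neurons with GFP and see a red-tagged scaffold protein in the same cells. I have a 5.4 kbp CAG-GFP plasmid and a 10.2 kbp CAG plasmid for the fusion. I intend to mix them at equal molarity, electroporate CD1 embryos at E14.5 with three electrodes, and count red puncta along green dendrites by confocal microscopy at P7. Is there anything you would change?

I would rebuild the GFP plasmid to match the fusion plasmid in size. In this preparation, a larger plasmid labels later-born, superficial neurons, while a smaller one labels those and deeper neurons too, even with the same promoter and equal molarity. With your present pair, expect green-only cells to average about 30–40 μm deeper than double-labeled cells, with heavy overlap. You would be scoring some dendrites as having no puncta simply because the cell does not express your fusion. Matching sizes largely prevents this segregation.

1. Add about 4.8 kbp of noncoding filler to the GFP plasmid, outside its expression cassette.
2. Keep both preparations on ice and check them uncut on a gel.
3. Inject the mixture into the lateral ventricle at E14.5.
4. Place the two negative electrodes laterally and the positive over the target cortex.
5. Give six 50 ms pulses at 35 V, 1 s apart.

Book the surgeries for when the 10.2 kbp GFP plasmid is ready, and use each construct at 2 μg/μL.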